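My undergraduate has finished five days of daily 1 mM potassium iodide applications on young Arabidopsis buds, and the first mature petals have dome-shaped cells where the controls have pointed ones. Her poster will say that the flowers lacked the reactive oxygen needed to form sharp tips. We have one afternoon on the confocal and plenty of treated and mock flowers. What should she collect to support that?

Have her image superoxide as well as H2O2, because repeated iodide can push them in opposite directions. She should stain separate stage 14 petals from both groups for 30 minutes with 40 µM dihydroethidium or 10 µM CM-H2DCFDA, respectively. Treated petals should be brighter with dihydroethidium, so lock that gain on them, and dimmer with CM-H2DCFDA. Evidence is limited and mixed across labs, so she should check both background-subtracted intensities against mock. If the pattern holds, the poster should describe an altered oxidant balance, with either change possibly causing the domes.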